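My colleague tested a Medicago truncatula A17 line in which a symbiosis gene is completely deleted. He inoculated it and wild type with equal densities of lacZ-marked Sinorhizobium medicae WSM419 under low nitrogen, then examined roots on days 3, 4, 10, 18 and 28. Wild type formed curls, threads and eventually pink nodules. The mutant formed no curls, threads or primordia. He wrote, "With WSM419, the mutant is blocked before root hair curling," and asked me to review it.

The usual approach is to follow one inoculum and name the first step that fails. It can mislead when a partly functional allele meets a suboptimal strain, because that pairing may exaggerate an early delay and hide later roles while wild type looks normal. Here, however, the inoculum was WSM419, already a highly compatible partner for A17. Poor compatibility does not explain the block, and a complete deletion leaves no residual gene activity for a better partner to draw on. His ordinary reading is right, and he needs no second strain to support that sentence.

I would finish the review in the standard way.

1. Confirm that the plants were genotyped and that both lines were grown together. The pink wild-type nodules show that the inoculum and conditions supported nodulation.

2. Look through the day 3 stained roots, making sure that comparable zones were scored. Curls and threads on wild type show that he could have detected them on the mutant.

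3. Tabulate primordia, white nodules and pink nodules per plant at each harvest, with plant numbers and variation. Their continued absence through day 28, together with the lack of curls, supports a block rather than a short lag.

4. Skip mutant nodule sections and acetylene reduction per milligram of nodule, since there is no nodule tissue to examine. If he wants to document the cost to growth, he can weigh dried shoots at about eight weeks.

5. Before crediting the phenotype to this particular gene, check for complementation or an independent allele, as with any deletion line.

His conclusion names the strain and the earliest failed step that he scored, and I would approve it as written. It makes no claim about whether the gene also acts inside nodules, which a plant that never forms them cannot reveal.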